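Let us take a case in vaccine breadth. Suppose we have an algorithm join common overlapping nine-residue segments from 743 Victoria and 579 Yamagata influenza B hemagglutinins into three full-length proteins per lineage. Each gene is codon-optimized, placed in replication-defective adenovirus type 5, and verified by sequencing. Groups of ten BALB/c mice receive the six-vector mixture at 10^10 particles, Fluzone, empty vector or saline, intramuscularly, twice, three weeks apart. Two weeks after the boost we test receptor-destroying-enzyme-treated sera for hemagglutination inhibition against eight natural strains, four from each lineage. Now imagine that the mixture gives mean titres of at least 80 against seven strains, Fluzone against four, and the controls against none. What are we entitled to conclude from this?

We notice first that the mixture differs from Fluzone in delivery as well as sequence, since adenovirus makes antigen inside cells and stimulates innate immunity. Could the vector itself account for the titres? It would have to induce something that blocks hemagglutination, yet the empty-vector sera inhibit none of the strains. Enzyme treatment also removes the nonspecific serum inhibitors that can mimic antibody. We can therefore attribute the inhibition to antibodies against the encoded hemagglutinins. Delivery and the use of six antigens may well strengthen that response, which would matter if we wanted to measure the algorithm's separate contribution, but both are part of the vaccine we are comparing.

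We may conclude that the designed proteins elicit antibodies recognizing natural viruses of both lineages, and that in these mice, at these doses, the mixture covers more of our panel than Fluzone, seven strains against four. A titre of 80 is twice the conventional human benchmark of 40, so we have good grounds to proceed to testing protection by challenge.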